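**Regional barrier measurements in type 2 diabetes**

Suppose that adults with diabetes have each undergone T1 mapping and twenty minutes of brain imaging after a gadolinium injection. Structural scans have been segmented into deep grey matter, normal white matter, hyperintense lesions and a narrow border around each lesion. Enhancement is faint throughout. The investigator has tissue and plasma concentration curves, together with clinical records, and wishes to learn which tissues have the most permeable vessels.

For slow leakage, the Patlak slope (PS) approximates permeability multiplied by vessel surface area. A richly supplied tissue therefore collects more contrast even when its walls are equally tight. Analyse the slope together with the intercept, fractional plasma volume (vp).

1. Clear cerebrospinal fluid from the lesion masks, for example by excluding voxels with fluid probability above 0.05 or T1 above 4000 ms.
2. Estimate PS and vp from each person's region-averaged curves.
3. Compare both across regions. Laboratories disagree on the direction of lesion vp, border vp and border PS relative to normal white matter, so establish each yourself. Plot PS against vp, looking for overlap, linearity and similar slopes.
4. In R, fit `mmrm(PS ~ region + vp + us(region | id), data = d)`, then the same model without vp. Both account for repeated measures.
5. Present regional vp, its effect and both sets of contrasts with confidence intervals.

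Interpretation matters most. Unadjusted contrasts describe leakage per tissue volume, and adjustment can shrink them considerably where PS and vp rise together. An increase that persists suggests greater permeability without proving it. One that disappears leaves the question open, because volume is not surface. Lesions can contain fewer, wider vessels with more plasma per unit of wall, so adjustment may conceal real leakiness.

Next, test the result. Split vp into each person's mean and the regional deviation from it. Add age, sex and vascular risk factors. Calculate depth from each voxel's distances to cortex and ventricle as d_cortex / (d_cortex + d_ventricle), divide normal white matter into three equal-volume bands, and compare lesions with tissue at similar depth. Refit with the extended Tofts model, since fitting itself may couple PS and vp.

The evidence for this approach is limited, and vp is noisy. Adjustment demonstrates neither an intact barrier nor vessel growth. Estimating permeability itself requires dividing PS by a separate surface estimate, such as one from vessel architecture imaging.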